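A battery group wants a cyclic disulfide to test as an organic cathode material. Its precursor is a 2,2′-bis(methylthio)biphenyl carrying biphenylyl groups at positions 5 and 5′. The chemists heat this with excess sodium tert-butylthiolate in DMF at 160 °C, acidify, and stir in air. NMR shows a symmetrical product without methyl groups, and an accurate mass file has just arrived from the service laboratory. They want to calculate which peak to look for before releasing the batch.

Work from the atoms that can leave a precursor of mass M. Replacing two methyl groups with hydrogens removes C₂H₄, which puts the dithiol at M − 28.031. Oxidation removes another two hydrogens, which puts the disulfide at M − 30.047.

Stopping there assumes that both sulfurs stay. With this biaryl arrangement and hot thiolate, however, one can be expelled while the other bridges the rings. Subtracting a further 31.972 gives M − 62.019 for the dibenzothiophene, the leading candidate here. Each outcome removes the methyl signals and preserves symmetry, so those observations cannot distinguish them.

Search the file for all three masses, allowing for adducts, and establish the sulfur count before the oxidation state. A disulfide might lose sulfur in the source, so use soft ionization and resolve any doubt by bulk sulfur analysis.

Geometry supplies a second prediction. A single sulfur bridge makes the core planar and deshields the protons ortho to its biaryl bond. A narrow signal well past δ 8 in CDCl₃ is therefore an early warning.

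The scope of this closure is uncertain, so release the batch only once its formula is established.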